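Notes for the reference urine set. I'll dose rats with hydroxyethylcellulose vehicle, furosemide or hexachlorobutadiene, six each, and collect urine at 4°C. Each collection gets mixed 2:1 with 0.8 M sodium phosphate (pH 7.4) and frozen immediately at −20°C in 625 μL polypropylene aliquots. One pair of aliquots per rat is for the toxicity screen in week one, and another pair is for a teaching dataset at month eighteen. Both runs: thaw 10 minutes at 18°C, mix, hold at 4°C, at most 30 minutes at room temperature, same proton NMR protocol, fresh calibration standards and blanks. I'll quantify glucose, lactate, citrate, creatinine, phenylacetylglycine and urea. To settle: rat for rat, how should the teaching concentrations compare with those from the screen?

The main difference between your runs is eighteen months at −20°C, so I'd first consider degradation. Bacteria or enzymes could consume glucose, citrate and urea and alter lactate, particularly in the protein-rich hexachlorobutadiene urine. But you collect cold, freeze immediately and thaw each aliquot only once, briefly. Microbial growth stops in the freezer, and these six compounds are fairly robust. Any losses should be small beside the treatment differences.

The buffer also deserves a thought. Disodium phosphate crystallises on freezing, which acidifies the remaining liquid, and at roughly 0.27 M phosphate some crystals may persist at 4°C. Mild acidity at −20°C should do little to these analytes, though, and the pH recovers as the salt redissolves. Both sets go through the same process, so it shouldn't separate them. Just check that the ice and crystals have gone before you fill the NMR tubes.

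I'd expect the teaching concentrations to match the screen, rat for rat, for all six metabolites within ordinary between-run error, roughly 5–10%. Weak signals and urea, whose peak is sensitive to water suppression, may scatter somewhat more. The vehicle, furosemide and hexachlorobutadiene patterns should be preserved.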